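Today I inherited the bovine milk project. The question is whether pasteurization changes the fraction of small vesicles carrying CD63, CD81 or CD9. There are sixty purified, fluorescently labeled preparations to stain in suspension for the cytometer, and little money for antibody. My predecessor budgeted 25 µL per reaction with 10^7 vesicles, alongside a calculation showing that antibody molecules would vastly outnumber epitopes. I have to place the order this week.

That arithmetic can't tell me whether the vesicles actually get labeled. Going from 100 to 25 µL can hide around three quarters of CD63 positives without touching CD81 or CD9, and doubling the dose may not recover them. Milk vesicles could differ, so I need a pilot before ordering. Each antibody gets both volumes, inputs of 2.5 × 10^6 and 10^7, and 2.5–20 µg/mL with matching isotypes. I'll judge percentages, since brightness can stay flat, and budget for the cheapest reaction that more liquid, more antibody or fewer vesicles cannot improve.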